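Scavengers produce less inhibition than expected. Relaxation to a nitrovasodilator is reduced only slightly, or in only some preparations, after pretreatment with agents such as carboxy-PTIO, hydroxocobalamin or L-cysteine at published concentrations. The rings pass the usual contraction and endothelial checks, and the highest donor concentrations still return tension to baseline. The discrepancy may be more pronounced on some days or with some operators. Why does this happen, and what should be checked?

Variation between days and operators most often means that too little active scavenger is present when the donor arrives. Full relaxation at high doses is common because scavenging is surmountable, so compare EC50 values as well as maxima. Check these causes in order.

1. The scavenger may have deteriorated. Cysteine oxidises in gassed Krebs, so add a fresh, neutralised solution to 3 mM about three minutes beforehand. Give fresh carboxy-PTIO (200 µM) or light-protected hydroxocobalamin (100 µM) 15 minutes, and replace each after washes.
2. The scavenger may not match the donor. Cysteine inhibits HNO but can enhance NO responses, while the other two mainly remove NO. All may miss species generated inside cells, as with glyceryl trinitrate.
3. Donor chemistry may vary. Keep Angeli's salt and NONOates in cold 10 mM NaOH, and include about 25 µM EDTA in the Krebs. Without a chelator, even newly added cysteine can fail to inhibit Angeli's salt, at least in rat mesenteric arteries, possibly because trace copper oxidises HNO to NO. Repeat any such negative result with EDTA before ruling out HNO.
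4. Precontraction may differ. Match it at 50 to 70% of maximum, since weakly contracted rings relax more easily.

The quickest test is to have two operators run DEA/NO and Angeli's salt on paired rings with shared fresh stocks, EDTA in the Krebs and timed additions. Include each experimental group, since cysteine working in one does not validate another. Restored inhibition implicates handling or buffer. If only the test drug resists, check its dependence on guanylate cyclase with 10 µM ODQ and identify the species by chemical trapping.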